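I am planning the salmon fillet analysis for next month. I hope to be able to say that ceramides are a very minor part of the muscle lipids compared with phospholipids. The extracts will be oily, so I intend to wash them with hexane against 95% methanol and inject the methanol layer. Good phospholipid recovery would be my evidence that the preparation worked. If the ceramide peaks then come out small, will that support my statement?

It won't yet, because phospholipid recovery cannot vouch for ceramides. In mouse pancreas extract partitioned once at 2:1 hexane to methanol, 5% water cuts ceramide signal in the methanol by more than half relative to anhydrous solvent, while the major phospholipids stay mostly put. I can't transfer that figure to salmon, but my cleanup could be creating the scarcity I want to report.

I'll add deuterated ceramide before extraction and partition aliquots of one extract at 0%, 2% and 5% water. Then I'll measure ceramide, standard and triglyceride in both layers. A fall in methanol with a rise in hexane means partition loss. Without that rise, I'll look for handling loss or ion suppression. A steady signal means the water costs no extra ceramide. I'll let the standard correct a loss only if the ceramide-to-standard ratio holds constant.

If too much oil remains, I'll first try larger volumes or repeated partitions, and recheck. I'll base my statement on the checked preparation, using the least water that clears enough fat.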